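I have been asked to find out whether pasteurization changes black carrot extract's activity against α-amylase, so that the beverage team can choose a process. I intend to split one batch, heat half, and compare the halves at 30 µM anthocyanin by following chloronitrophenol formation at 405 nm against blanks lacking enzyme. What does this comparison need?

I need to be able to see inhibition before I can see it change. This extract can run level with the control or faster at 405 nm, blanks notwithstanding, and still inhibit in a calorimeter at 100 µM. The optical readout probably conceals the effect. Two negative results could tempt me to write that heating makes no difference.

If either half fails to slow the color change, both go into the calorimeter. I will measure their anthocyanin contents, noting any heating loss separately, and set each to 100 µM with about 1 mM substrate at 37 °C. After one injection of amylase, to about 5 nM, I will record to baseline, looking for weaker initial power and a longer reaction than without extract. Cyanidin-3-glucoside at the same dose and pH will be my reference.

Other labs' results are mixed, so I also want 0–35 µM chloronitrophenol curves with and without each half at 30 µM, with pH matched. Equal slopes will not excuse skipping calorimetry.

I will book the instrument and reserve enough of both halves before we pasteurize.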